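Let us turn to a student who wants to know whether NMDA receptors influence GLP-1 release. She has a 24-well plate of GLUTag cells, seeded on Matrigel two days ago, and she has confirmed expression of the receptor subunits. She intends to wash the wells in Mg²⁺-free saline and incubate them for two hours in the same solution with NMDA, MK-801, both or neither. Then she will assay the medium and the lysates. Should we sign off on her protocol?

Ask yourselves when leaving out magnesium causes trouble. Established primary gut crypts can lift rapidly without it, even with calcium present, probably because their integrins need it to grip the matrix. That warning rests on limited observation, but with crypts we would keep magnesium until a pilot showed that they stayed attached with less.

Now look at what is in her wells. These are GLUTag cells, which keep their normal viability and basal secretion without magnesium. She also has good reason to remove it, since at −60 mV the usual 1.2 mM leaves only about 7% of NMDA channels unblocked, by a neuronal approximation. So yes, she should go ahead.

First, she makes her saline with, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂ and 10 HEPES, at pH 7.4. She adds 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine, the co-agonist.

Second, she washes the cells and applies her four treatments in that saline, with matched vehicle and with forskolin/IBMX as a positive control. It is worth running the treatments with 300 µM supplemental glycine too, because an MK-801 effect may show only at the higher level.

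Third, after two hours, she collects the supernatants, spins out any floating cells, lyses the cells in the wells and measures GLP-1 in both fractions. She takes the usual look down the microscope before lysis.

Fourth, she converts concentrations to amounts and calculates percentage secretion as 100 × supernatant / (supernatant + lysate), checking that total hormone is similar across treatments.

Finally, she compares each treatment with its control, allowing for either direction, since blocking these receptors can raise GLP-1 release. If she finds an effect, GluN1 knockdown will help her test its specificity. Her choice of buffer stands.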